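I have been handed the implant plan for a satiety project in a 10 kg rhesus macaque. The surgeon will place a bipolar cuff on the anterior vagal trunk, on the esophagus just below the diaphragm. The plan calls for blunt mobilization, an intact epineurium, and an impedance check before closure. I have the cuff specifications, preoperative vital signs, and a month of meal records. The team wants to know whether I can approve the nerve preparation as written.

I will keep the epineurium intact, as planned. It protects the fascicles, and opening it would need a specific reason.

I know of such a reason in the rhesus neck. There the sympathetic trunk can run against the vagus or fuse with it, so a cuff around the undisturbed bundle may drive both and speed the heart. For a cervical implant I would trace the trunk and separate it, opening the shared covering if necessary.

This cuff goes below the diaphragm. At that level the anterior vagal trunk lies on the front of the esophagus, while the sympathetic chains lie back along the vertebral column. Neither chain can end up in the cuff, and splitting the nerve's covering would risk injury for no benefit.

My sequence is therefore the ordinary one.

1. We will identify the anterior trunk and its hepatic branch, and record the cuff's position relative to that branch.
2. We will bluntly free only enough length for the cuff, preserving small vessels and avoiding traction.
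3. We will measure the nerve and choose a size that makes contact without squeezing.
4. We will seat the cuff and secure the lead with slack for stomach and diaphragm movement.
5. We will compare impedance with this device's specified range, checking the seating and connections if it falls outside.
6. We will close, allow recovery, and introduce current gradually under the approved protocol, stopping for retching or other discomfort.

I will not require slowed breathing as proof of placement. That expectation belongs to the cervical vagus, and our site lies beyond the branches to the lungs and heart. Impedance will establish only that the circuit is sound, so effects on feeding must come from comparing stimulation and sham sessions.

I am approving the nerve preparation unchanged.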